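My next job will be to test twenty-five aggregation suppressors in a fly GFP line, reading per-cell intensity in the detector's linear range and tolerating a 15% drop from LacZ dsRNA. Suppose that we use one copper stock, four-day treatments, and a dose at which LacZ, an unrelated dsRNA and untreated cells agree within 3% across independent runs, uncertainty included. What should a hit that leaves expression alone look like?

Saturation could make unequal wells look alike, but I'll be working in the linear range. That leaves the fact that I'm defining "unchanged" by cells that get a treatment of their own. A yardstick that has shrunk makes equally shrunken samples seem normal. With a foreign-gene dsRNA, possibly through a chance host match, this can let expression-lowering hits through the filter.

It requires LacZ actually to depress the reporter under my conditions. At this dose, though, it agrees with both untouched cells and an independent dsRNA, to a margin far smaller than my tolerance. There is no room for a bias large enough to matter.

So I expect a hit that spares expression to give a ratio near 1, and one that costs a third to give about 0.67. I'll normalise to LacZ as usual and keep hits at 0.85 or above, without correction.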